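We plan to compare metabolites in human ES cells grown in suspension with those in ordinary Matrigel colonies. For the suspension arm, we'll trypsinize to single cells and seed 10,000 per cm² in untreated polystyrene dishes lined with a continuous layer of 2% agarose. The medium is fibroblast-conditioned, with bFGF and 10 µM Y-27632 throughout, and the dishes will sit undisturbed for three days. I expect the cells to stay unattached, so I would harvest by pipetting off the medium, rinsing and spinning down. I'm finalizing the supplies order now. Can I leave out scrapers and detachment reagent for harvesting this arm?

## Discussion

The main thing that could make you need a scraper is the combination of Y-27632 and conditioned medium. The inhibitor helps dissociated ES cells survive and attach, and fibroblasts release matrix proteins that can adsorb to plastic. On bare untreated polystyrene, that would make me hesitate. Your cells, however, will meet a continuous layer of agarose, which adsorbs very little protein and offers no integrin binding sites. Inhibiting ROCK does not supply those missing anchors.

Could they get underneath or into the gel? The pores in 2% agarose are far smaller than a cell, and an intact layer leaves no plastic exposed. Three undisturbed days will let them settle and stick to each other, so I expect small aggregates resting on the surface, which a gentle rinse should lift. Your fairly low seeding density may limit the yield, but it gives no reason to expect attachment. The aggregates also need no dissociation before metabolite extraction.

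Thinking about the Matrigel arm, the difference most likely to masquerade as an effect of suspension is the inhibitor itself, since ordinary colonies would not see it for three days. I would give those colonies the same Y-27632 exposure. The agarose also holds a sizable volume of liquid, which would dilute your medium if the gel were made in water or saline, so equilibrate it with medium before seeding. Neither point changes how the cells come out of the dish.

Yes, you can leave scrapers and detachment reagent off the order for this arm. I am confident that pipetting, rinsing and spinning down will recover the cells.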